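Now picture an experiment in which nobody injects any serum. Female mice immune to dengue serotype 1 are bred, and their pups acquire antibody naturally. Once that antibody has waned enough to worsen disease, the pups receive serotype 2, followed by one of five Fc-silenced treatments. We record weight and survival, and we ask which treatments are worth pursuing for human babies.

Notice that the mothers are mice. Your treatments face a murine antibody repertoire, and one that loses that competition might still win against ours. So before dropping anything, test all five in naive mice given piloted doses of human serum, using two or more donors who had one infection with another serotype.

Also measure how far each treatment reduces those same sera's peak enhancement in K562 cells. When epitopes differ, that forecasts survival better than neutralization or binding strength. This rests on little evidence, so compare your own cultures with your animals.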